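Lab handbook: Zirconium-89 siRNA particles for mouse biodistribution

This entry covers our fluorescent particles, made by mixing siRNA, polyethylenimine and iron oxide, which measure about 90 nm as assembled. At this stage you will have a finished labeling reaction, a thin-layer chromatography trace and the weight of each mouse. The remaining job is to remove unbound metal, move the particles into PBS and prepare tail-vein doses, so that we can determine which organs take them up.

Always filter the column pool, and base doses on the filtrate. Desalting into PBS can itself clump these complexes into micron-sized aggregates. If injected, these may catch in lung capillaries and be mistaken for true uptake.

1. Rehearse with nonradioactive zirconium, measuring size after labeling, desalting and filtration to locate any change. Use the lowest chelator loading that labels efficiently. Excess can enlarge particles to about 200 nm, too near the pore size for filtration.
2. Require the rehearsal filtrate to show one population with a polydispersity index below about 0.3. An agarose gel should show free siRNA only with heparin, confirming that the cargo remains bound.
3. For the real batch, equilibrate a PD-10 column with about 25 mL PBS, load, and elute with PBS in 0.2 mL fractions. Small fractions let you limit dilution.
4. Combine about 1 mL from the richest fractions where fluorescence and radioactivity peak together, since these contain labeled particles.
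5. **Pass the pool through a sterile 0.22 µm PVDF syringe filter.** Expect to keep roughly 80%. Light scattering exaggerates large particles, so a prominent aggregate peak need not mean a heavy loss.
6. Measure the filtrate's activity per milliliter, and read its concentration from a fluorescence curve of the same particles. It may be about twentyfold weaker than stock.
7. Check radiochemical purity by thin-layer chromatography. This detects unbound metal but cannot reveal clumping.
8. Calculate injection volume as dose per kilogram × body mass ÷ filtrate concentration. Confirm that the animal protocol permits this volume and that it supplies enough activity, plus enough iron for any MRI.

This practice rests on one particle platform, and its benefit to lung readings is inferred from improved size. Recheck recovery and siRNA retention whenever the formulation changes.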